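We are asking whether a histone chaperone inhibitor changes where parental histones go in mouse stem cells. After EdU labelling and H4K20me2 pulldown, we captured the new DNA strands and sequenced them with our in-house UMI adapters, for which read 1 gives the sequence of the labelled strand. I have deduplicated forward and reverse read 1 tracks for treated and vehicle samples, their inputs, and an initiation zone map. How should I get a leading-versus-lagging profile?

Most people would start with **(F − R)/(F + R)**, using the forward and reverse tracks, and that is correct here. The score needs negating when the counted read is complementary to the nascent strand, which reportedly happens in SCAR-seq with IDT xGen UDI-UMI adapters. Your read 1 gives the labelled strand itself, and carrying a UMI is no reason to change the sign.

Convert each track to counts per million in 1 kb bins, and smooth across 30 bins on each side. Subtract the corresponding stranded input, replace negative values with zero, and drop bins where neither strand reaches 0.3 counts per million. Then calculate the score and average it around your initiation zones.

A trough on the left with a peak on the right means that parental histones favour the leading strand, and the opposite arrangement means that they favour the lagging strand. Overlay the treated and vehicle curves, and read any difference as a change in relative occupancy between the two daughters.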